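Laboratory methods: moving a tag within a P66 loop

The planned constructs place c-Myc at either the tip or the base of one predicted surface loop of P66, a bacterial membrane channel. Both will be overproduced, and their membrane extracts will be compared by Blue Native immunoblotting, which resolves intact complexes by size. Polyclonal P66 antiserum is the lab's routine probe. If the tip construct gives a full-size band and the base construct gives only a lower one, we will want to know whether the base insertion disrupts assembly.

1. Establish that each construct arrives in the membrane and dissolves in 1.25% digitonin. A delivery or extraction failure removes protein before electrophoresis begins.

2. Prepare two controls alongside them. Untagged wild type, expressed at the same level, shows what normal assembly looks like. A strain with no P66 identifies bands caused by other proteins.

3. Load two identical 4–16% gels from the same tubes. Probe the first blot with antiserum at 1:10,000 and the second with anti-c-Myc at 1:500. This is the essential step. The antiserum detects the full-size complexes of some overproduced, tagged P66 variants, yet shows only a smaller form for one whose complex is visible with anti-tag. Success with the tip construct therefore does not validate it for the base construct. Keep both probes, because anti-tag misses C-terminally tagged P66 that antiserum picks up.

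4. Do not substitute a denaturing blot for the second native blot. Both antibodies recognize the P66 mutants after denaturation, including those they miss in native form. The reason for the native misses has not been pinned down.

5. Compare each construct across the two blots. A specific full-size band on either demonstrates some complex, without excluding a partial defect. If an antibody gives no band at all, set that lane aside as uninformative. Raising its concentration and extending the exposure are the first things to attempt.

6. Measure activity independently, using the same controls. Look for wild-type conductance in a minimum of 100 channel insertions from at least three planar lipid bilayers in 1 M KCl, and run a cellular assay. Activity demonstrates working channels but not complete assembly. Its loss can come from pore damage or assembly failure.

7. Enter the base insertion as impairing assembly or stability only if both antibodies show smaller forms alone and the matched wild type assembles fully. For any other outcome, enter the forms seen with each antibody.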